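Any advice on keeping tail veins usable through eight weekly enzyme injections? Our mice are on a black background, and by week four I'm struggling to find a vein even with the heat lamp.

Your best gains will come from warming the tail directly, lighting it better and making fewer punctures. Trouble by week four usually reflects bruising and scarring from earlier attempts, made harder to see by the pigment.

1. Warm the mouse for five to ten minutes in a box at about 35 to 37°C, then dip the tail in 38 to 40°C water for 30 to 60 seconds. Inject promptly, since the veins constrict as they cool, and go lightly with alcohol, which chills the skin.
2. Dim the room and put a bright, cool LED under the tail. An illuminated restrainer is worth having for black mice.
3. Start about a third of the way up from the tip and work towards the base, alternating lateral veins weekly. Record each site, so each vein gets a fortnight's rest and you can enter about 5 mm above the last puncture.
4. Use a fresh 29 or 30 gauge insulin syringe for each mouse, bevel up and almost parallel to the skin. Give about 5 mL/kg of room temperature solution slowly.
5. Stop at any resistance or white bleb, and retry closer to the base. Limit yourself to two or three attempts, as your protocol allows, and log partial doses.
6. Press gently for 30 to 60 seconds afterwards to limit bruising, and take blood samples from the saphenous vein to spare the tail.

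For tails that are already damaged, try above the scarring, or wait a day and ask your best injector. The fallback is retro-orbital injection under isoflurane, alternating eyes, if your protocol covers it. Keep the route consistent across groups, and avoid switching to intraperitoneal dosing, which changes enzyme exposure.

If mice also become cold or sluggish after later doses, suspect hypersensitivity to the human enzyme and ask your vet promptly about diphenhydramine pretreatment.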